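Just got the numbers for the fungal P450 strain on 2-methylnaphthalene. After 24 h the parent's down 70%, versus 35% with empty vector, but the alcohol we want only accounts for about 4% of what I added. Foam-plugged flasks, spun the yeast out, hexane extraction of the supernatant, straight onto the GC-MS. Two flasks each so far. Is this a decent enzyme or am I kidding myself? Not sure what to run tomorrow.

You probably have an active enzyme, provided the alcohol is absent from the vector control, but 4% is the only conversion you can claim so far. The extra 35 points of parent loss could have several sources:

- Evaporation and uptake into cells probably explain the background loss and can differ between cultures. 2-Methylnaphthalene readily escapes through foam and partitions into the pellet you removed.
- The alcohol may be oxidised further to the aldehyde and 2-naphthoic acid, and your method would largely miss the acid.
- Hexane may recover the alcohol incompletely, and any diols very poorly.

Tomorrow, run triplicate 2 mL cultures in 40 mL glass vials with PTFE-lined caps, at matched OD and about 200 µM substrate. Include enzyme, vector and cell-free sets, sacrificing whole vials at 0, 2, 6 and 24 h. Chill before opening, add an internal standard, acidify to pH 2 and extract cells and medium together with ethyl acetate. Dry over sodium sulfate without evaporating, silylate a portion with BSTFA and run full scan.

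Also feed the alcohol itself to both strains, extracting one set immediately to measure recovery. If it disappears in both, yeast is consuming it, so use shorter incubations or microsomes. If it disappears only with the P450, the enzyme is overoxidising it, and a dodecane overlay supplying excess parent may help.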